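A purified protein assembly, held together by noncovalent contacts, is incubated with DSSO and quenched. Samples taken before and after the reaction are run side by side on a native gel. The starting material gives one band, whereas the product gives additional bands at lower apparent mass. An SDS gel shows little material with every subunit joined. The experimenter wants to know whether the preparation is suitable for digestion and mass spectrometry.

A native band records what survived both the reaction and electrophoresis. DSSO can modify lysines without bridging an interface, plausibly weakening it until it parts during the run. Smaller bands therefore have two possible origins, the tube and the gel, and only a solution measurement separates them. So, before discarding anything, compare treated and untreated protein by size-exclusion chromatography at similar concentrations in physiological buffer. If the peaks coincide, collect and digest the treated peak. Otherwise, keep only well-resolved intact fractions. Since bridging requires suitably placed residues, a small or lysine-free contact can also explain the scarce fully joined product.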